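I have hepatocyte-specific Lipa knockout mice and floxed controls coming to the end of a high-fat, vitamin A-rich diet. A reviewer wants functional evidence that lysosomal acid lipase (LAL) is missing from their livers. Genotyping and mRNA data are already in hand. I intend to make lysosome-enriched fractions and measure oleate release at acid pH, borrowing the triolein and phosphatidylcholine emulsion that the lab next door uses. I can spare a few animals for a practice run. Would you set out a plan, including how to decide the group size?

Add phosphatidylinositol (PI) to that emulsion before you use any tissue. LAL depends on negatively charged phospholipid for full activity, whereas liver has other acid lipases that manage without it. On phosphatidylcholine (PC) alone, mice like yours on this diet may be as active as their controls, and the reviewer could conclude that the deletion failed.

First, prepare two substrates, each with 300 µM triolein. The one for the reviewer gets 45 µM PC/PI at a 3:1 molar ratio, with 17 µM bis(monoacylglycero)phosphate if you have it. The other gets 45 µM PC and serves to examine the other lipases. Sonicate the dried lipids into 100 mM sodium acetate, pH 4.5, then add 5% fatty-acid-free albumin.

Second, fractionate the practice livers and compare a lysosomal marker between homogenate and fraction in each genotype. Fat-rich tissue often enriches poorly.

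Third, divide each preparation among vehicle, the LAL inhibitor Lalistat 2 at 20 µM, and the general lipase inhibitor orlistat at 20 µM. For both emulsions, combine equal volumes of substrate and sample, using 50 µg protein, for an hour at 37 °C. Triton X-100 suppresses activity, so hold detergent constant.

Fourth, calculate LAL activity as the vehicle rate minus the Lalistat rate, and show the resistant rate beside it in nmol per hour per mg. Look for a larger genotype gap with PI and for little activity with orlistat.

Finally, use the difference Δ and standard deviation on the PI substrate to calculate n ≈ 16(SD/Δ)² + 1 mice per group, giving 80% power. If the totals barely differ, compare Lalistat-sensitive rates instead of adding mice.

Your knockouts may keep some true LAL activity, since other liver cells still make the enzyme and may pass it to hepatocytes. Little is known about how residual activity varies with diet, so rely on the practice run for its size.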